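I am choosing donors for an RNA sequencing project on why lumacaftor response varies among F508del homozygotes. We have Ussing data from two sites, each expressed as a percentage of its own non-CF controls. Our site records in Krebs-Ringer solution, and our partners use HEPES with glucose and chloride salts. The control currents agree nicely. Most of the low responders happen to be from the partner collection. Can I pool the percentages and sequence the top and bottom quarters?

Compare the full recipes before choosing anyone. Your partners' saline lacks phosphate, which Krebs-Ringer normally contains. Its absence can cut lumacaftor-rescued current by more than half without changing wild-type, so your ranking may reflect buffers despite normalization.

Remeasure donors and controls in one saline containing 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ bilaterally, with KCl reduced accordingly. Apical sodium must be present too. Rank on CFTRinh-172-sensitive current as 100 × corrected/non-CF, with vehicle alongside. The evidence is too sparse to justify rescaling old values, so check the effect directly by running several donors with and without phosphate.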